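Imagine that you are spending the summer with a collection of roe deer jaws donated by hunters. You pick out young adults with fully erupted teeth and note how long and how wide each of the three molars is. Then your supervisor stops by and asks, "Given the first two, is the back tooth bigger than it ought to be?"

You owe your supervisor two answers. Take the third molar, subtract twice the second, add the first, and divide it all by the first. That is the departure from the inhibitory cascade, and positive means bigger. Do it with lengths, then with length times width, and put a 95% interval around each average.

Why twice? Width can follow its own trend down the jaw, so identical teeth can give opposite signs, and nobody has established which measure is better. Say what length shows and what area shows. Drop those labels only when both intervals land on one side of zero.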